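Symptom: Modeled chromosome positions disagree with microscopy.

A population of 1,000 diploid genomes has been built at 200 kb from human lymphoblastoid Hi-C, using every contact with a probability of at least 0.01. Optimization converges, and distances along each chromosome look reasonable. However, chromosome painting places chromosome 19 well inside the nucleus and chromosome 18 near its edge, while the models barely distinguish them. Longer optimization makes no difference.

The telling detail is that the 0.01 threshold also applies between chromosomes. Most interchromosomal contacts fall below it, and their sheer number makes them decisive for nuclear placement. Extra optimization cannot recover information that was never included.

To fix this, give interchromosomal contacts their own threshold and lower it stepwise to about 0.002. A small reduction to 0.008 is insufficient. Retain these contacts even though the rarest will occur in only two structures apiece. After each reduction, repeat assignment of contacts and optimization of coordinates to convergence.

To verify the repair, plot radial profiles and A/B segregation for the final few thresholds in several independent runs. Treat positions as unsettled if thresholds differ more than runs do. Then compare with the painting data, keeping them unfitted. This is especially important for shallow or noisy maps, because the recommended value has only been established in idealized simulations.

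If the disagreement persists, see whether the library captured few interchromosomal contacts. In that case, supplement it with lamin DamID and separate FISH restraints.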